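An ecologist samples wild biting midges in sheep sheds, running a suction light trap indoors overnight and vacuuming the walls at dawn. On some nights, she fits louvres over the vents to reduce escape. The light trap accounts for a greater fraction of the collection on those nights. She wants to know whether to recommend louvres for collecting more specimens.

Compare absolute trap and wall counts before recommending louvres.

**Why is the fraction insufficient?** Trap/(trap + walls) rises when wall counts fall, even without extra captures. Louvres might keep midges out.

**What should she calculate?** She needs louvred-to-open ratios, with confidence intervals, for nightly trap, wall and total counts.

**What would support diversion into the trap?** Trap catches should rise while totals hold or grow. Flat catches with emptier walls demonstrate no gain. Evidence from elsewhere is mixed, so check these counts in any shed you sample.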